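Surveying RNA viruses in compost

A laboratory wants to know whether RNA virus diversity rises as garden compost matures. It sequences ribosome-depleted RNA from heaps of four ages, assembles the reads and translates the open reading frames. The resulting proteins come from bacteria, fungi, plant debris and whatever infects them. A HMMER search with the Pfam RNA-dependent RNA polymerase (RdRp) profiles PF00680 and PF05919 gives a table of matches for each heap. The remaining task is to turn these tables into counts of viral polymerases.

The matches must first be separated from reverse transcriptases (RTs). The alignments behind both profiles have included RT relatives, such as maturases and group II intron proteins, which bacteria and organelles supply in quantity. A profile recognizes whatever it was trained on, so even a tiny E-value with full coverage may belong to an RT.

1. Obtain the source alignment of each profile and infer a tree. Label its RdRp and RT groups from members whose functions or domains are established.
2. Where both groups occur, run hmmbuild on each separately. If your release has no RT group, omit the split, but still compare the candidates against RTs.
3. Score every compost match with both new profiles and calculate D = RdRp bit score − RT bit score. Retain only positive values. This is the decisive step, because it asks which family explains the protein better.
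4. Pass known RdRps and RTs, withheld from profile building, through the procedure. Use their D values to define a band of near ties, and leave candidates within it unresolved.
5. Discard survivors that have a strong BLAST match to an RT or an RT-like core in PalmScan. Matching an uncharacterized cellular protein is no reason for rejection, since that entry may be an unlabelled RdRp.
6. Require at least two of the following: a PalmScan RdRp core, a Foldseek bit score above 100 against an RdRp structure, a BLASTP bit score above 50 against a known RdRp, an RdRp HMMER domain score above 50, and a branch length below 1.5 to the nearest known RNA virus in a tree that also contains RTs. These criteria are heuristic and partly redundant.

Record the survivors at each step for each heap. The RT share may change as the community matures, so a trend in raw matches need not be a trend in viruses.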